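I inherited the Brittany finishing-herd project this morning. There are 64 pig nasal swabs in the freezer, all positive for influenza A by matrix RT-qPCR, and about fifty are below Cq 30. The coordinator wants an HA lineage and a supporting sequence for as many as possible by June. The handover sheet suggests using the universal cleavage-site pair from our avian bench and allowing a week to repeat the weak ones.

Weak swabs aren't my main worry. That pair was validated on bird viruses and could lose most of my strong swabs too, probably through poor binding. More degeneracy would just be another compromise. I need four regional alignments: avian-like H1, human-like H1, pandemic H1 and H3. From each I'll pick one barely degenerate pair with close 3′ matches, spanning 180–230 bases over the cleavage site, then pool them at 0.2 µM per primer. Most swabs below Cq 30 should then sequence. That expectation is thinly supported, so I'll pilot all four lineages.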